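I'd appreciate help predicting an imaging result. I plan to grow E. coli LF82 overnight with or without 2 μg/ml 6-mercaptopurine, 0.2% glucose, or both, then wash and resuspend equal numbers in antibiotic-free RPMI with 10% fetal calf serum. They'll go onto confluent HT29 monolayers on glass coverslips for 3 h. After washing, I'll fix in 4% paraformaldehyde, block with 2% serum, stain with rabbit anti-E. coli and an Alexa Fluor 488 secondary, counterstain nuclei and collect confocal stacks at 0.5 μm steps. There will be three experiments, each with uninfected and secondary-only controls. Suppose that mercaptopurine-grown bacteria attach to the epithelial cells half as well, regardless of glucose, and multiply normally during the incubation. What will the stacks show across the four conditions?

The green signal will represent bacteria that remain after washing and are accessible to antibody. With equal inocula and equal multiplication, a twofold difference in attachment should carry through to the images unless some step hides or erases it.

One consideration is that LF82 can invade epithelial cells, and the protocol has no permeabilization step. Internalized bacteria will therefore be largely unstained. To distort the comparison, however, a substantial share of the cell-associated bacteria would have to enter the cells, and that share would have to differ between treatments. Invasion over a few hours usually involves a small minority, so this should matter little. Staining mainly the surface population suits an attachment assay.

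Another is that the bacteria will divide several times in 3 h without mercaptopurine, so their descendants might recover normal adhesion. That could narrow the difference if the defect faded quickly, but the premise is that these bacteria attach half as well in the assay. Normal growth then multiplies both populations by a similar factor and preserves the ratio. Crowding would compress it only if binding sites approached saturation or bacteria merged into uncountable patches, which a moderate inoculum avoids.

The stacks should therefore show green rods and small clusters on the apical surface of the monolayer, mostly above the nuclei, with about half as many per field or per HT29 nucleus in each mercaptopurine condition as in its matching control. Taking untreated bacteria as 1, mercaptopurine alone should give about 0.5. With no separate glucose effect, glucose alone should give about 1 and the combination about 0.5. If glucose shifts baseline attachment, the combination should still be half the glucose-only value. Individual bacteria should be similarly bright across conditions, and the uninfected and secondary-only controls should show nuclei without green rods.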